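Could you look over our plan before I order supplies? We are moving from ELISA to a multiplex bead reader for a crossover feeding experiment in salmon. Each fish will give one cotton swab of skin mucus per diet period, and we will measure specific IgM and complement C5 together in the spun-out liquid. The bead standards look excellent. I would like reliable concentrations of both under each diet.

Test the swab first, because no reader can measure protein left behind in it, and a crossover won't restore that loss. Retention is selective: cotton tends to lose both your targets, wipes mainly C5, and gauze mainly IgM. Brands may differ, so split scraped mucus among filter tubes containing each material and one containing none. Spin, run the beads, and calculate 100 × absorbent concentration / control concentration for each analyte. Choose whichever gives high, consistent recovery. If the winners differ, collect two pieces per fish and run them in separate wells.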